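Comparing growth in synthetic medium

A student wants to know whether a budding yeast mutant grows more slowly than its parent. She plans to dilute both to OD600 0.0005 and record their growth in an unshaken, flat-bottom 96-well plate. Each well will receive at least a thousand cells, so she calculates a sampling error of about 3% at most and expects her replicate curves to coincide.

Her calculation ignores where the cells grow. Sparse yeast settle and multiply into isolated microcolonies. Because the reader samples only part of each floor, equally populated wells give different curves. Agreement requires an unbroken lawn, so she should start log-phase cells near OD600 0.01, measured by spectrophotometer, in 200 µL. These values are starting points from a single laboratory. She should try several densities in at least four wells each, examine the bottoms a day later, and adopt the lowest that yields both even coverage and overlapping curves.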